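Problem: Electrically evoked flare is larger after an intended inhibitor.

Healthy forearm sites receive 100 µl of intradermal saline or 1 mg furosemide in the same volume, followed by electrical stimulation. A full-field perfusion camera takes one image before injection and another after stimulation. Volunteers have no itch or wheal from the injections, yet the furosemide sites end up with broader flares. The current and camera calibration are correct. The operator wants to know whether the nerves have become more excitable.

Likely cause: The final image includes flare from the injection, which can develop without symptoms. As a laser Doppler guide, expect some 3 cm² after saline and about twice as much after this dose. That 3–4 cm² gap can look like increased excitability.

Remedy: Measure what the pretreatment does with the stimulator off.

1. Run drug and saline, each with and without stimulation, in every volunteer.
2. Capture about 25 cm² at baseline, each minute for ten minutes after injection, and at your usual endpoint.
3. Threshold each site at its baseline pixel mean plus two standard deviations. Convert the adjoining pixels above threshold around the injection to an area.
4. Take drug minus saline with stimulation, then subtract drug minus saline without it.

Interpretation: If the two gaps are similar, you have not shown greater excitability. Treat any remainder carefully, because overlapping responses are not necessarily additive. The alkaline formulation may also contribute to the drug's flare.

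Experience varies among laboratories and the sizes are uncertain, so use your unstimulated sites to confirm that this explanation holds with your camera.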